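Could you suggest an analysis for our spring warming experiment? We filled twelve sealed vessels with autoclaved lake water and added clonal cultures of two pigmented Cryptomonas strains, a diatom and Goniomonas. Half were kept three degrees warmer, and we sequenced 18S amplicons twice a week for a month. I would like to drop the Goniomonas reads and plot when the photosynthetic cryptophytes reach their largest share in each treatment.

Go ahead as you propose. In natural water, dropping Goniomonas and the heterotrophic CRY1 lineage can fall short, because other cryptophytes without chloroplasts apparently get assigned to photosynthetic genera. There, the curve should come from cells scored for plastids. Your vessels contain sterilized water and known cultures, so those hidden cells are absent. Remove Goniomonas from the cryptophyte total, divide the Cryptomonas reads by all 18S reads in each sample, and plot each vessel over time. Label the axis as relative read abundance, and compare peak dates between treatments.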